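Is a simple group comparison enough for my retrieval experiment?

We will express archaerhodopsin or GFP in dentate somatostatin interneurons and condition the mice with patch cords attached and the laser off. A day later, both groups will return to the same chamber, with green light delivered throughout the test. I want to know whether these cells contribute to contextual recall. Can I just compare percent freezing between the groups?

Yes. The design that needs more care is one in which hippocampal somatostatin cells are silenced during the shocks. That pairing leaves mice with a fear association that surfaces on later silencing, so low freezing without light can be misread as failure to learn. Experience with that effect differs among labs, and people using that design should check by repeating the silencing in trained and novel contexts.

Your laser is off during conditioning. Both groups learn with their interneurons working, and silencing is never paired with shock, so there is no such association for the test light to evoke.

Use identical illumination and scoring windows in both groups, score blind, and calculate one freezing percentage per mouse. Confirm expression and fiber placement, and make the usual check that silencing does not simply change locomotion. Then compare the groups with Welch's t-test, or a suitable alternative for your distribution, and give the difference with its confidence interval. Run the experiment as you have planned it, and report that difference as the effect of silencing on recall.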